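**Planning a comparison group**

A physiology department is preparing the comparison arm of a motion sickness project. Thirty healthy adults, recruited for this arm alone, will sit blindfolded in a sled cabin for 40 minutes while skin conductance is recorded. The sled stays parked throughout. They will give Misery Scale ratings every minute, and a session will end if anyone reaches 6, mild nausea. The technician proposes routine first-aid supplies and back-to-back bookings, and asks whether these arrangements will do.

Go ahead with the proposed stopping score, supplies and timetable. Record the ratings each minute, summarise them with medians and ranges, and let anyone who feels unwell leave, as in any seated experiment.

Stopping at 6 becomes a problem when sustained provocative motion is driving symptoms upwards. In those conditions, mild nausea can turn into retching or vomiting within half a minute, sometimes after ratings have seemed level. Investigators must then either stop before nausea or prepare for vomiting as an expected outcome.

Here the sled is parked. The blindfold excludes moving scenery, and these volunteers take no part in the moving sessions, so they bring no symptoms over from them. Nothing is driving motion sickness, and scores should stay at or near zero, perhaps with some tiredness or discomfort from sitting. Applying vomiting rates from moving sleds would waste booking time and overstate the risk on the consent form. The limit of 6 serves as an ordinary welfare rule, and there is no reason to lower it for this group.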